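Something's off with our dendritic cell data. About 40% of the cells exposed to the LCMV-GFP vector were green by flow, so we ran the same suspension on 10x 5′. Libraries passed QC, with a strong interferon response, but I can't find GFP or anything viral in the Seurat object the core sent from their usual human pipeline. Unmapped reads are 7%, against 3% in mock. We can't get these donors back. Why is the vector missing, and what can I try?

Most likely the vector isn't in the reference, so the human pipeline couldn't count it. Your extra unmapped reads fit that, and you can check without new cells. Although LCMV RNAs lack poly(A) tails, the 5′ kit's standard oligo-dT primer captures them, possibly by priming internally, so your existing libraries probably hold what you need.

1. Recover the reads. Get the FASTQs and align the unmapped reads from exposed and mock samples to your exact vector sequence. If hits are specific to exposed samples, add NP, GP, L, Z and GFP, as present in your construct, with cellranger mkref and rerun everything, including mocks. Annotate genes as exons on the correct strands, since LCMV is ambisense. Count cells with any vector gene detected and compare with your 40% by flow, without expecting an exact match.

2. If hits are unexpectedly scarce, the RNA may be below detection, particularly if your vector doesn't replicate. Ask the core to keep the leftover amplified cDNA, and test it by qPCR for GFP and NP. If positive, make a targeted library with nested vector primers against the barcode-side adapter, which preserves cell identities. Deeper sequencing won't recover molecules that were never copied.

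3. If both tests are negative, use RT-qPCR on any leftover cells. Little vector RNA would suggest the green signal was carried-over GFP or autofluorescence.

Set your positive threshold against empty droplets from exposed samples, since ambient RNA can mislead, and treat negative cells as undetected rather than uninfected. Positive cells aren't necessarily productively infected. Even if nothing is recoverable, exposed versus mock remains a valid comparison, with flow giving the GFP-positive fraction.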